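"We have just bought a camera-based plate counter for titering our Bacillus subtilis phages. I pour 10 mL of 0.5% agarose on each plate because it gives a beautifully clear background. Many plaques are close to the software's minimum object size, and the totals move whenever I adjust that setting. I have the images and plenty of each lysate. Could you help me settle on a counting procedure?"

The objects your camera counts form as phages spread through gel and kill cells before the lawn matures. A firm gel probably slows that spread, and no software setting can recover a plaque that never became visible. Work on the plates first.

Switch to 0.3% plain bacteriological agar on a 1.5% base. Merely diluting your agarose could leave plaques half the width that agar would give, or less, with lower totals. Keeping 0.5% with either material risks a severalfold undercount.

Those effect sizes come from a different phage, so test yours. Run a shared dilution series through 0.2%, 0.3% and 0.5% agar, with paired plates in three separate runs. Keep your 10 mL volume, inoculum and incubation unchanged, and give the weakest gel extra setting time.

Divide each count by the product of milliliters plated and dilution, then plot log titer against agar percentage. Where the curve flattens, take the softest layer that survives loading into the counter and keeps plaques apart, usually 0.3%. Fix that recipe, and only then tune the size threshold against hand counts.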